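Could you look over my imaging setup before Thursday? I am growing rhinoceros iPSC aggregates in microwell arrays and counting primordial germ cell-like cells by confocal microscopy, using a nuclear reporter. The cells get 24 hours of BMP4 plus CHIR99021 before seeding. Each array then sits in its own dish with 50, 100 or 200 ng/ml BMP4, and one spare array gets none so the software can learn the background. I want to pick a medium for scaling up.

Promote that spare array to a fully replicated candidate, and train the background on undifferentiated cells and reporter-free aggregates instead. Your pretreatment may already deliver the BMP that specification requires, and further BMP4 can be inhibitory in certain lines. The software could therefore learn to erase your strongest induction.

Apply one fixed threshold to all four doses on day 4. Rank them by positive fraction and positive nuclei per aggregate, and verify identity by staining. Since this inhibition is only thinly documented, confirm the ranking in a fresh run. If zero leads again, scale it up.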